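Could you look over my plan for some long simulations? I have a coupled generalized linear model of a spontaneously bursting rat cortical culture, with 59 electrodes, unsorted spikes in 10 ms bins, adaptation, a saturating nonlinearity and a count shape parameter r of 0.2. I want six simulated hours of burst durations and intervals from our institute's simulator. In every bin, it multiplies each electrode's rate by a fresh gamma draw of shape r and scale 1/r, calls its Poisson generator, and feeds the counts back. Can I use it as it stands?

Yes, you can. The words "Poisson generator" deserve a second look, because a model like yours depends on negative-binomial noise to destabilize high activity and cut bursts short. If its fitted rates go straight into a Poisson generator, bursts come frequently and last too long. Refitting under Poisson doesn't rescue it, since that gives very sparse bursting.

Your rates pass through the gamma step first, however. A gamma draw with shape r and scale 1/r has mean 1 and variance 1/r. Multiplying the expected count λ by it, and then drawing a Poisson count, leaves the mean at λ and makes the variance λ + λ²/r. The agreement extends to the whole distribution, because this mixture is exactly negative binomial with shape r.

Here is how I would proceed.

1. Load the fitted parameters unchanged, keeping the adaptation, the saturating nonlinearity and the 10 ms bins. Express each rate as an expected count per bin.

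2. Set the simulator's r to the 0.2 used in fitting. The gamma draw then has shape 0.2 and scale 5.

3. Leave the sampling routine alone, with its new multiplier for each electrode in each bin. It needs no added noise, and the model needs no refit.

4. Run the model freely on its own counts for your six hours, using several seeds.

5. Apply the same burst detector to the simulations and the recording, and tabulate sizes, durations and intervals. Expect a partial match, as this kind of model runs somewhat low on all three means and misses closely paired bursts even with the right sampler.

6. Save r and a description of both sampling steps with the parameters, so that the next user keeps the gamma multiplication.

The simulator already draws the counts your model needs, so go ahead and queue the runs.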